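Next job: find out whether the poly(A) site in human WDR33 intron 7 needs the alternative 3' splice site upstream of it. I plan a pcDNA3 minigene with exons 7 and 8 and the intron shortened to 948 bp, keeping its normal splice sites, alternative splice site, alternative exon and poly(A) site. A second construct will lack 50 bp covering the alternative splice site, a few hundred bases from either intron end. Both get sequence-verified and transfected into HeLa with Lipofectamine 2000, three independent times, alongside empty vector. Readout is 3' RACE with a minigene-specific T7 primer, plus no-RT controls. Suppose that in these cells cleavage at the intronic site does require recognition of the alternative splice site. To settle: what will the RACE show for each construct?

Follow a transcript from the CMV promoter. It first acquires the T7 sequence, which is transcribed in pcDNA3, so your primer can distinguish it from endogenous WDR33. Within about a minute, polymerase has crossed the intron. If splicing factors recognise the alternative 3' splice site, they help the cleavage machinery define a terminal exon. Otherwise, exon 7 joins exon 8 and the RNA ends at the vector's BGH poly(A) site. Both products are capped, polyadenylated and exported, and fresh copies keep arriving until lysis stops processing.

Could the deleted transcript find a cryptic acceptor and rescue cleavage? It would need a usable branch point, pyrimidine tract and AG, strong enough to compete with the intact exon 8 acceptor. A trace is possible, but substantial rescue is unlikely. Nor should the deletion cripple ordinary splicing, since the remaining 898 bp intron is ample and its end signals lie hundreds of bases away.

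The intact construct should therefore give a shorter-transcript product with exon 7 joined to the alternative exon and ending at the intronic poly(A) site, probably alongside exon 7–exon 8 RNA ending at BGH. With the deletion, the intronic product should disappear or become very faint, with no comparable unspliced product ending there, while the exon 7–exon 8 product persists and probably increases. Empty vector may give a short vector-only BGH product, and no-RT lanes should be blank. Sequence the bands to confirm their junctions and ends.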